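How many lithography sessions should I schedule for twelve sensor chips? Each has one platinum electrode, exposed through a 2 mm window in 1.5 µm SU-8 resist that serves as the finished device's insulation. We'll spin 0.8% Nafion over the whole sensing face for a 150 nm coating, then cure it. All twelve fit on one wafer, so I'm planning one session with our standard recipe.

Best answer: You have shallow openings under a dilute coating, equivalent to some 50 µm of liquid. Steps so deeply immersed probably encourage the solids to dry in one piece. That matters when the resist is subsequently dissolved, because the departing film can take the wanted pads along. It is why Nafion liftoff is best begun with 15–20 µm resist.

Such damage requires removing the resist, though, and your SU-8 stays in the device. Nothing gets pulled away, and continuous Nafion is what you want. Keep the 1.5 µm layer and pattern all twelve in one session.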